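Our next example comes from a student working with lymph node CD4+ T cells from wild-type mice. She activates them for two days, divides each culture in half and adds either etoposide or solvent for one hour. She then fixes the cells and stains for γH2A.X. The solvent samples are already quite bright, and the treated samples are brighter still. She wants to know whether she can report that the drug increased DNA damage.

Take the increase at face value, and quantify it against the matched solvent control. Gate single, viable cells, subtract the solvent median from the treated median for each mouse, and summarize those paired differences. Check that the detector is not saturated, and exclude cells positive for cleaved caspase-3 so that apoptosis does not inflate the answer.

When would I stop you from equating brightness with damage? I would stop you if these dividing T cells lacked Apex1. Abasic sites then go uncut, proliferation falters, and staining can fall below the high healthy level while lesions build up. Not every lab sees that, so with such a mutant you should check by measuring the lesions directly.

Now look at what she has. Both halves come from the same wild-type culture, with every repair enzyme in place, and they were cycling equally an hour earlier. Etoposide traps topoisomerase II on DNA it has already cleaved, producing the very breaks that trigger this mark. Her bright controls are normal for activated T cells, and the additional signal supports her conclusion.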